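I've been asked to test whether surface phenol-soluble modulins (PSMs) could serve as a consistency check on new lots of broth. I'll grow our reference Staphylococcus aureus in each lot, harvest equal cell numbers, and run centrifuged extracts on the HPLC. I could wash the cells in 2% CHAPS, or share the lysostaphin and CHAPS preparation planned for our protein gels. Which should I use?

Everyone will ask whether richer lots simply give more cells, but harvesting equal numbers deals with that. What makes me pause is dividing a mixture and keeping just one side. Where a molecule ends up depends on what else is present, so changing the mixture can send it into the waste. When fat is stripped from lipid extracts with hexane, a little extra water in the methanol layer drives ceramides out with the fat.

In my tubes, the change would be spilled cell contents, and the waste would be the pellet. Proteins or lipids might adsorb the peptides, though that's unproven. I could end up rejecting good broth over poor recovery.

I couldn't deduce the net effect, since opening cells might also add peptide. But the reported direction, on limited evidence, is that lysis before CHAPS gives less PSM than washing intact cells. So I'll reserve unbroken cells for the CHAPS wash and keep the word "total" off any lysate result. I'll also run equal cell equivalents of both on SDS-PAGE, where the wash should show fewer bands if my cells have stayed whole.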